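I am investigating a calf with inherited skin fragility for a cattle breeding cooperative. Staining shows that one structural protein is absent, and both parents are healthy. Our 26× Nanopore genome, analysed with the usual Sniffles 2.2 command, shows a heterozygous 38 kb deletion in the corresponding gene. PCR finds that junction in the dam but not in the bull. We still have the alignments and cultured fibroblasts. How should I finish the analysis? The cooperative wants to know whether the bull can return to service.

A quick report would call the calf a simple carrier and clear a bull who may have transmitted a larger rearrangement. Your PCR tests only the dam's junction, and Sniffles can find her allele while missing his. For deletions beyond 50 kb, it demands central coverage below roughly 0.66 of the flanks. One lost copy gives about 0.5, leaving little room for uneven sequencing. Treat the calf's genotype as unresolved and proceed as follows.

1. Start with depth, which matters most. Plot it across the gene and a few megabases in each direction, using ordinary diploid regions to pick bins that smooth out noise. Divide by the baseline and double the result to obtain copy number. Plateaus near 13×, 39× and 52× would suggest heterozygous loss, duplication and triplication.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. A missing deletion may now appear. Check every addition to the original list for junction reads and a corresponding coverage change.

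3. Define any large gain by depth or optical mapping. Loosening filters or switching to NGMLR may still yield nothing, or a call many times too long. Reject boundaries that disagree with the plateau.

4. Establish that two variants occupy opposite chromosomes, which dosage alone cannot show. Use linking reads or test the parents for both. Failing that, map the fibroblasts optically at over 100× with a molecule N50 above 230 kb. Design breeding assays from sequenced breakpoints, because optical coordinates can be off by several kilobases.

5. Conclude that only one deletion was found if, and only if, the other exons have normal dosage and both relaxed and small-variant calling reveal nothing credible.

This approach has had little validation, and its miss rate is unknown. Try it on a bovine sample with a known large variant, and hold the decision on the bull until the checks are complete.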